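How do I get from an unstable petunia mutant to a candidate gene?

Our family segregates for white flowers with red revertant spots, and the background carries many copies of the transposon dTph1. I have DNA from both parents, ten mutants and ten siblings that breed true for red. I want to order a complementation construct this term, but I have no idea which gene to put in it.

Look for a transposon flank that tracks with white flowers. With so many repeats, adapter ligation and nested PCR may seem obligatory, but they usually add work you can avoid by restricting when a degenerate primer can bind.

Put one 19-base tail on both an outward element primer (26–32 matching bases) and a walker, which continues with ten degenerate positions and a six-base palindrome. Try four or more walkers separately. Using Taq, cycle 30 ng DNA with 0.2 µM element primer and 0.5 µM walker 20 times at 72°C. Follow with **one to three cycles annealing at 60°C**. Reamplify a 20-fold dilution with 0.4 µM tail primer for 25 two-step cycles at 71°C.

You can expect distinct bands to mark insertions. The likely explanation is that walkers prime poorly, and background needs them to succeed twice while junctions need one success. If a walker-only control produces bands, cut the 60°C cycles.

Clone bands shared by the mutants and missing from the red siblings, then verify linkage by locus-specific PCR before ordering anything. The approach rests on one maize element family and may miss insertions.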